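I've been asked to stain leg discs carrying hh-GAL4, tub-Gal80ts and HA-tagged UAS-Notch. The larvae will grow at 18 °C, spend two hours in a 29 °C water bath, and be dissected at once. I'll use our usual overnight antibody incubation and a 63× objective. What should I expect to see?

Slow warming would be the obvious concern, but a water bath heats vials quickly.

My instinct says "nothing", and it rests on how long strong expression takes. Yet the time a whole tissue needs to become bright says little about its earliest cells. If cells leave repression at different moments, a few can be detectable while their neighbours are dark.

That is probably why, in wing discs with this driver, two hours already gives single, well-separated positive cells. Their new Notch sits in endoplasmic reticulum (ER) puncta around the nucleus. I suspect leg discs will be similar, in which case a glance at the apical surface could make me call them blank.

So I'll search the posterior compartment with stacks through the full cell height, judge background from the anterior, and co-stain for Calnexin to identify ER. If no cells appear, I'll lengthen the pulse. If isolated ones do, I can return siblings to 18 °C and follow the protein through individual cells without making clones.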